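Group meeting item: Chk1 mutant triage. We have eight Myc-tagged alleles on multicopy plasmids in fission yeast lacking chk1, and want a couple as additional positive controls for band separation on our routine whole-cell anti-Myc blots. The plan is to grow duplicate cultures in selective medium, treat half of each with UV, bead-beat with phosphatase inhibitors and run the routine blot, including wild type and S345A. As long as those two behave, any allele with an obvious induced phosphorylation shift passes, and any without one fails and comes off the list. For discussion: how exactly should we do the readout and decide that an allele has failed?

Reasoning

The purpose sets the meaning of failure here. These alleles are wanted as visible examples of band separation, so the routine blot directly tests the property being selected. An allele might be phosphorylated without shifting, or shift without supporting the checkpoint, but neither possibility changes its usefulness for this job.

Multicopy expression could leave so much Chk1 unmodified that the upper band is obscured. An inadequate UV dose, dephosphorylation during lysis or poor gel resolution could also hide it. However, wild type carried through the same procedure reveals any general problem of that kind, and an allele that alone gives an obscure shift would make a poor control anyway. Selection and duplicate cultures limit the influence of plasmid loss and copy variation. The untreated halves expose constitutive mobility differences, while S345A checks that the induced band reflects the usual damage response. None of these concerns gives good reason to change the plan.

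Run each untreated sample beside its UV-treated partner at similar loading, with wild type and S345A on each gel, and read the anti-Myc signal at an unsaturated exposure. Accept the blot when wild type gains a distinct slower band after UV and S345A does not. If those controls misbehave, repeat the run without scoring the alleles.

On a valid blot, pass an allele when both cultures show a clearly separated upper band that appears or strengthens after UV. Fail it when the shift is absent, faint, smeared, unchanged by UV or inconsistent between cultures, or when there is too little protein to see it. Record that as unsuitable for a band separation control, without inferring anything about checkpoint function. This triage is very likely to be adequate as proposed, so keep the two cleanest passes and drop the rest.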